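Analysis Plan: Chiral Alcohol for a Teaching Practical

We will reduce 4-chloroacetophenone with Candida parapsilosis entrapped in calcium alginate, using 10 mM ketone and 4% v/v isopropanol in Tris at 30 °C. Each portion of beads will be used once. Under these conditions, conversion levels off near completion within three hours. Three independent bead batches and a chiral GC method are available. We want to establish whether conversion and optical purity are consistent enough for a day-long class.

**Choice of beads.** The gelling ion deserves attention when this yeast reduces a ketone slowly and leaves much of it unreacted. Fresh zinc alginate can then give appreciably more product than calcium alginate. Our ketone is almost consumed within three hours, and on such easy substrates the two gels finish at about the same conversion. We will therefore keep the calcium beads.

**Measurements.** We will run each batch at equal bead loading and sample at 1, 2, 3 and 4 hours. Conversion will be calculated as alcohol divided by the sum of alcohol and remaining ketone, using calibrated GC responses. Enantiomeric excess will be the difference between the two enantiomer peak areas divided by their sum. Both will be expressed as percentages, and a racemic standard will confirm peak separation.

**Reporting and decision.** We will give the mean and range at each time, treating the bead batch as the unit of replication. The class will use the earliest time at which all three batches have plateaued, provided their optical purities agree.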